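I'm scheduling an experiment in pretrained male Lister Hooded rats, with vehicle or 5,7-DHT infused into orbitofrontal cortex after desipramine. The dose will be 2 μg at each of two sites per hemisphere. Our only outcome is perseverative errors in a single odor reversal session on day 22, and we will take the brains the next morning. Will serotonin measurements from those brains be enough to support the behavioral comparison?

Yes, they will. Terminal tissue can mislead when months separate the important test from collection, because orbitofrontal serotonin can be severely reduced three weeks after this infusion and resemble sham levels after three months. Such a schedule needs a matched group sampled at the time of testing. Your gap is one night, so the terminal measurement describes the state in which the rats did the reversal.

Dissect the same orbitofrontal area from every animal, and assay lesion and vehicle samples together with their identities concealed. Divide the lesion mean by the vehicle mean, subtract that ratio from one, and multiply by 100. Give this percentage loss with its confidence interval. At this stage you should expect roughly 80%. Avoid using adjacent medial prefrontal cortex as the reference, as its serotonin can rise after the lesion.

If the values come back normal, you cannot claim depletion during the session, and you should not explain them away as later recovery. Keep the day 23 collection and order no additional rats.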